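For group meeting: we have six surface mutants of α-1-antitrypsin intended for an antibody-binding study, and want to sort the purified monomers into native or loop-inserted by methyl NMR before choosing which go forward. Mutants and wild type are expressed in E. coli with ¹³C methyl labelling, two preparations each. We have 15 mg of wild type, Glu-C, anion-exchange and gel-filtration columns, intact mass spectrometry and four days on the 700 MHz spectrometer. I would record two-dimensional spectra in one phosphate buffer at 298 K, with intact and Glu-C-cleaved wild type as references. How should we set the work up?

We need to distinguish two very different structures. Loop insertion adds a strand to sheet A and repacks the core, so it should move many methyl peaks, whereas a surface substitution should mostly disturb its neighbours. We are therefore unlikely to confuse the two if we compare whole patterns, and we don't need assignments for that.

Do material and time stretch far enough? At about 45 kDa, a 300 µl sample at 150 µM takes 2 mg, so 15 mg covers intact and cleaved references from both preparations, with room for purification losses. Twelve mutant samples and four references at around three hours each use two of our four days. That leaves time for dilute samples, and conversion during a few hours at 298 K seems unlikely for any mutant stable enough to use in binding work.

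The more serious question is whether cleaved protein can stand for every inserted monomer. Glu-C cuts within the reactive loop and should give the fully inserted form, but a mutant could instead be latent, with its loop inserted and uncut. Those forms differ around sheet C and the loop's return path, yet share the expanded sheet A. We would expect a latent mutant to lose the native pattern and resemble the cleaved reference at many peaks, which is enough for our decision. Making a latent standard would cost days and much of our protein as polymer, probably without changing any choice. A mixture should show both sets of peaks, although we could miss a minor form below roughly 5 to 10%.

We should go ahead as proposed, recording intact and Glu-C-cleaved wild type first and then the mutants in the same buffer at 298 K. Those whose two preparations both show the native pattern, at the peaks that distinguish the references, go forward to antibody binding.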